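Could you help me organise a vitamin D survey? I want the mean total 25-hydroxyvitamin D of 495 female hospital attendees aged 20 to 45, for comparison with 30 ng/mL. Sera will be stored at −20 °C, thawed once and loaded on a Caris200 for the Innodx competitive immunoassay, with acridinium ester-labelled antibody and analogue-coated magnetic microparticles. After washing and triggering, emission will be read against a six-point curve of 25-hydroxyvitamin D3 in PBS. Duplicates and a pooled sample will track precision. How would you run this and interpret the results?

The obvious approach is to calculate the mean and its confidence interval and compare them with 30 ng/mL. Assuming a standard deviation of roughly 8 ng/mL, 495 women give a margin of about 0.7. The analyte tolerates freezing and one thaw well.

However, that interval excludes calibration bias, and your standards are in PBS. In serum, nearly all 25-hydroxyvitamin D is protein-bound. Incomplete release could lower results, while serum components that suppress the signal would raise them. The antibody may also under-recognise the D2 form or detect 24,25-dihydroxyvitamin D. A bias of roughly 10 to 20% is plausible, enough to make a true mean of 27 read above 30. Duplicates and a pool without an assigned value would not reveal it, and more participants would not average it away.

I would first run serum reference materials with assigned values, then compare about 50 study sera spanning the range with standardised LC-MS/MS. Use that relationship to correct results if necessary, or recalibrate with serum-based standards. Recruit consecutively, record season, supplements and reason for attendance, and include your pool in every run.

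A mean near 15 would very probably remain below 30 after correction, but one in the mid-20s to mid-30s could fall on either side. Until the comparison establishes the size and direction of any bias, treat the mean as provisional.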